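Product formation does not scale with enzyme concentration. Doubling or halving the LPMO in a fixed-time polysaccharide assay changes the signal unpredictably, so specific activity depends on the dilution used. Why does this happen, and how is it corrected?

Usually the assay is limited by peroxide supply rather than by enzyme. With only reductant and air, the LPMO depends on peroxide generated slowly in the mixture, so doubling it may add little product. Free copper in the enzyme stock accelerates that supply, making the result depend on dilution. Desalt after copper loading, make reductant fresh in metal-free water, and supply peroxide deliberately.

The next cause is that the reaction has stopped before sampling, through enzyme inactivation or exhaustion of reductant or peroxide. Run a time course at three enzyme concentrations, starting with 0.05, 0.1 and 0.2 µM LPMO, 2 to 5 g/L PASC or chitin, 1 mM ascorbate and 50 µM peroxide. Sample from 30 seconds to 10 minutes, and use only initial rates that scale with enzyme.

If curves plateau, add enzyme, reductant or peroxide to separate aliquots. Whichever restarts the reaction was limiting. For inactivation, lower the peroxide or add more substrate, which also relieves crowding of binding sites. If you work in phosphate near pH 7, compare MOPS at the same pH, since phosphate makes some LPMOs inactivate sooner even when the initial rate looks normal.

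Scatter between replicates points to handling. Pipette stirred substrate with wide-bore tips, use low-binding tubes, and stop reactions promptly by filtration. Oxidized ends also remain on the solid, so for total product, heat-inactivate the whole sample and digest it with hydrolases.

If no proportional range emerges, report activity against a reference batch at one fixed loading, or use the DMP assay for routine comparisons, keeping the buffer the same throughout.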